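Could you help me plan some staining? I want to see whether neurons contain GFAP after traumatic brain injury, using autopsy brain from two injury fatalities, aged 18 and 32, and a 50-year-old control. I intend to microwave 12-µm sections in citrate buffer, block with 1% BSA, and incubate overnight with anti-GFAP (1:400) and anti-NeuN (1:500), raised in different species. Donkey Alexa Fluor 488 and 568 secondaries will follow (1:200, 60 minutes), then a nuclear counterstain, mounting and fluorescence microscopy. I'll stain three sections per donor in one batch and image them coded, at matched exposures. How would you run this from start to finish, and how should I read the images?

Let's imagine we report GFAP-positive neurons and are wrong. What could survive coding and matched exposures? Human neurons accumulate lipofuscin, which fluoresces in both our channels and could easily rival real staining. We expect some even at 18 and 32, and probably more at 50, so our control donor could mask a difference without identifying the artefact. Secondary antibody sticking to deposits is less likely, but would look similar. We could also mistake astrocyte processes crossing a neuron for internal signal, a real possibility in 12-µm sections.

So we need to extend the plan. We dewax if necessary, retrieve, block with added donkey serum, and apply the primaries and secondaries as planned, washing after each. For every donor, we include adjacent sections with no antibodies, secondaries only, and each primary alone. We counterstain, quench with Sudan Black B or TrueBlack, keeping an unquenched comparison, then mount and collect confocal stacks, including an unused channel.

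We read granules glowing across channels or without antibodies as lipofuscin, and signal requiring only secondaries as nonspecific binding. We count a neuron only when GFAP-specific signal survives quenching and lies within its NeuN-positive soma in three dimensions, ideally confirmed with a second GFAP antibody. Without those additions, apparent double labelling would not establish neuronal GFAP.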